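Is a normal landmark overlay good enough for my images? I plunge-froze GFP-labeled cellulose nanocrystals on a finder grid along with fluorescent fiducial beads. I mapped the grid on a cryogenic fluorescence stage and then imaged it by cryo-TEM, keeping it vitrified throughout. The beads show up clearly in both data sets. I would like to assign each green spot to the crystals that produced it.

Paired images like these come from viewing one grid twice, so their agreement depends on what happens between views. If a wet grid dries in that interval, crystals can wander and aggregate, which is why room-temperature work benefits from depositing them in roughly 1% gelatin. Yours stayed vitrified, with ice holding everything in position and no drying step.

So yes, use your normal overlay. Find the square from its markings, fit the transformation to the beads, and test it on beads left out of the fit. Then assign your spots.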